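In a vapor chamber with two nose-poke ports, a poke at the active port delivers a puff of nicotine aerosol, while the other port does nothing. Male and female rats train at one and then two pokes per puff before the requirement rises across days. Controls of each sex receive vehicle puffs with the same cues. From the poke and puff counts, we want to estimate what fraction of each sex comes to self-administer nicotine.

Suppose a rat makes R pokes, a fraction p of them active, at a price of k pokes per puff. Ignoring timeouts, it earns Q = pR/k puffs.

Random poking gives p = 1/2 and wastes kQ pokes. Twenty puffs therefore cost 20 wasted pokes at k = 1, but 200 at k = 10. A rat reinforced by nicotine may thus have little reason to choose accurately until the price rises. Dropping it earlier undercounts whichever sex discriminates later.

Because Q is also positive without drug, substantial intake must be defined from concurrent same-sex controls. Use their upper 95% confidence limit, mean + t × SD/√n, for n controls and n − 1 degrees of freedom.

The rule follows. Advance every rat whose rolling three-session mean exceeds that limit, whatever its port preference. Count those first reaching 2:1 active to inactive pokes during escalation, over a prespecified window, as late acquirers. Since Q falls as k rises, do not retest intake.

This mechanism is plausible but unproven, because practice increases along with price. Report proportions with and without late acquirers.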